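## GCLC knockouts die without supplements, despite ferroptosis protection

In cultured human pancreatic cancer lines, most unsupplemented GCLC knockout cells die within three to four days without a significant rise in lipid hydroperoxides. Neither vitamin E nor N-acetylcysteine rescues them.

GCLC catalyzes the rate-limiting step of glutathione (GSH) synthesis, and GPX4 uses GSH to remove the lipid hydroperoxides that drive ferroptosis. Even so, it is unsafe to assume that a ferroptosis inhibitor will protect these knockouts. Do not assume GSH ethyl ester refills their GSH pool either, although that caution rests on one dose and one assay.

## How to grow them

Use DMEM with 7.5% FBS at 37 °C and 5% CO2. Add 3 mM reduced GSH, freshly dissolved in water, and 100 µM β-mercaptoethanol. Sort single transfected cells 24 hours after CRISPR transfection, maintain them in this medium, and confirm knockout by immunoblotting and sequencing.

The combination largely prevents death, though growth stays slower than wild type and intracellular GSH stays depleted. GSH alone supports four days of growth but yields almost no colonies, so judge cloning media by colony formation. Plate 1,000–3,000 cells per 60 mm dish and stain with 5% Giemsa at days 10 and 17.

## Why they die

About half of the death depends on caspases, consistent with apoptosis. The rest is unexplained, and ferroptosis makes no detectable contribution in these cultures.

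## Check your cells

Results differ between labs, so check your line by comparing propidium iodide staining after 72–96 hours with no supplement, GSH plus β-mercaptoethanol, or 10 µM vitamin E, using a ferroptosis-positive control such as an xCT knockout to confirm the vitamin E works. If vitamin E rescues your GCLC knockouts, confirm lipid peroxidation with BODIPY C11 and add ferroptosis protection; if neither it nor the recipe rescues, screen other media by colony formation.

## Where this applies

This behavior holds for cultured MiaPaCa-2 and Capan-2 knockouts. For other cell types, other media or acute depletion with buthionine sulfoximine, treat the death route as open. GCLC loss can still sensitize cells to GPX4 inhibition, and knockouts can still form tumors in vivo. Vitamin E does protect xCT and GPX4 knockouts, which die by ferroptosis.

By default, clone and maintain GCLC-null pancreatic cancer cells in fresh 3 mM reduced GSH plus 100 µM β-mercaptoethanol.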